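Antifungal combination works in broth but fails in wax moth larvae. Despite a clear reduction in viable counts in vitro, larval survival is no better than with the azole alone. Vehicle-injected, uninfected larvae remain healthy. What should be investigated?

Inadequate exposure to the partner compound is likeliest, followed by toxicity, which vehicle controls cannot exclude.

- Compare CFU in larval homogenates at 24 and 48 hours across vehicle, single agents and combination. If the combination adds nothing, try higher or repeated partner doses and measure haemolymph levels if possible.
- Inject uninfected larvae with the combination. Deaths or melanisation suggest toxicity is masking a benefit, so lower the dose.
- Check there is room for improvement. Choose an inoculum killing about 90% within five days and an azole dose rescuing 30 to 50%, using about 20 larvae per group across three batches.

Should these fail, repeat the broth assay at 37 °C with haemolymph or serum. Lost activity suggests binding or inactivation, favouring another analogue. If this is fluconazole against Candida albicans, also follow the plain broth counts to 72 hours, since early killing can sometimes give way to regrowth.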